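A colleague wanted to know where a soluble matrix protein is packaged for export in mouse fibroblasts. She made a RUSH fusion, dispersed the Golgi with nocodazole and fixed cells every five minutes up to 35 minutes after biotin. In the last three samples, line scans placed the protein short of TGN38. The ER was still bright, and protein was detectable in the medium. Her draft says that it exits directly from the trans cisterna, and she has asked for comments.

The bright ER is the telling detail, because it means cargo is probably still feeding the cis face. Light from that pool blends with light from any cargo concentrating in the trans-Golgi network (TGN), giving an apparent position between them. A centre of mass is Σfᵢxᵢ, the sum of each cargo fraction times its position, and line-scan peaks behave similarly at this resolution. Scanning more stacks would leave the bias intact. I would ask for four additions.

1. Above all, continue the chase to 60 minutes or longer, ending when the ER is empty but the Golgi is still measurable. Cycloheximide curbs new synthesis, though the stored protein still needs time to drain.

2. Image galactosyltransferase with GM130 and TGN38, and ask whether cargo matches this trans marker and then passes it. Look at single stacks for broad profiles that suggest mixed pools.

3. Do immunogold electron microscopy at 30 minutes. Orient by GM130 and define the TGN as the tubules and vesicles beyond the final cisterna, since one marker can miss subdomains. Give the percentage of gold per compartment over more than 15 stacks. Peaks at both ends would show that the scans misled.

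4. Add a furin site to the soluble fusion so that cutting gives a clear size shift, then blot lysate and medium over time. Furin resides mainly in the TGN, so largely intact cellular protein with exclusively cleaved secreted protein supports passage. Intact protein in the medium could mean bypass, incomplete cutting or lysis. Cleavage cannot stand alone, because furin also occurs downstream.

If imaging, gold and processing agree, she can claim TGN passage. Naming the budding site would take correlative light and electron microscopy. For now, the draft should report cis-to-trans progression, with TGN passage likely but untested. This reasoning rests mostly on HeLa cells and findings elsewhere are mixed, so she should verify it in her fibroblasts.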